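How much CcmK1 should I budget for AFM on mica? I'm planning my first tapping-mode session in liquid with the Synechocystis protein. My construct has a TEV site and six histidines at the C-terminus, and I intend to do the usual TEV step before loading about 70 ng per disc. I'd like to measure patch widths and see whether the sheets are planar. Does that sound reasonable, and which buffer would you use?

Your 70 ng is fine if you skip TEV. The cationic tag helps CcmK1 attach to negatively charged mica, and cleaved protein won't assemble under the same sparse, magnesium-free conditions. You would need magnesium plus around eight times the load. You would also get flat sheets, whereas tagged protein gives a mosaic of dishes roughly 30 nm wide with 1–2 nm rims.

Put your uncut protein in 2 μL of 10 mM MES or phosphate, pH 6.5, with 300 mM NaCl and no magnesium. Let it adsorb for 15–30 minutes. Avoid glutaraldehyde, which costs coverage, and measure within individual scans, as the patches change between them.

For the planarity question, cleave a side batch. Run both versions in the same buffer at 60 and 500 ng, with and without 5 mM magnesium chloride. Where both assemble under identical conditions, curvature in only the tagged version shows a tag effect. Flattening by magnesium or load means shape depends on conditions. Neither result tells you what is native, so use tagged protein for routine imaging and state the preparation beside every shape.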